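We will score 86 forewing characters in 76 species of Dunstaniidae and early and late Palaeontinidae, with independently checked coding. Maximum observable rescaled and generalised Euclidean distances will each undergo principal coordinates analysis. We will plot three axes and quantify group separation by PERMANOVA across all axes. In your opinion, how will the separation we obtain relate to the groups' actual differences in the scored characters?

The first thing that could run short is character overlap. If each wing were roughly 70% scorable, a typical pair would share about 42 of 86 characters, ample for estimating distance. Overlap becomes thin near 30% completeness, at about eight characters. Generalised Euclidean distance fills gaps with average differences and can displace fragmentary species, whereas the rescaled distance uses only observed comparisons. Manufacturing separation under both would require extensive, group-specific gaps, which nothing here suggests.

Dimensionality is the other limit. Seventy-six species can yield 75 axes, so three may display only a minority of the variation. PERMANOVA across all axes avoids that loss, and does not run out of degrees of freedom, because it partitions distances with two between groups and 73 within. A correction for negative eigenvalues can lower the apparent variance explained, but should not invent group structure.

The separation should therefore reflect real differences in the scored characters, with broadly similar patterns but different numerical effect sizes under the two distances. The plots will be partial views of it. Pairwise R² and within-group dispersions should accompany the tests, to distinguish shifts in typical wing form from differences in variability.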